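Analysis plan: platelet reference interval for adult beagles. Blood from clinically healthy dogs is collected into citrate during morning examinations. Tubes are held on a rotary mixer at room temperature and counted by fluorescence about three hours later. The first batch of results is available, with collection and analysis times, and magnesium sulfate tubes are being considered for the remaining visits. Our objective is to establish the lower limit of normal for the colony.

A limit calculated directly from these counts could be much too low. In human citrate blood, three hours of gentle rotation removes about 30% of countable platelets through clumping, roughly twice the loss at rest and beyond a 10–20% allowance. Magnesium sulfate is stable upright but loses a similar share when rotated, while EDTA barely changes. These sizes are unverified in dogs.

Existing counts will be multiplied by 1.1 for dilution and reported. Division by 0.70 will provide an approximate sensitivity analysis only. Mildly low dogs may well be normal and will be resampled. The interval itself will use promptly counted, clump-free EDTA blood.

To validate either alternative tube, we will count paired rotated and still samples in duplicate at baseline, 15 minutes, and one, two and three hours. Each change will be calculated as 100 × (later − baseline) / baseline. A holding time will pass only if the confidence interval for the typical change lies within ±4.5%. We will judge each time point separately, because a straight line would conceal a steep early fall.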